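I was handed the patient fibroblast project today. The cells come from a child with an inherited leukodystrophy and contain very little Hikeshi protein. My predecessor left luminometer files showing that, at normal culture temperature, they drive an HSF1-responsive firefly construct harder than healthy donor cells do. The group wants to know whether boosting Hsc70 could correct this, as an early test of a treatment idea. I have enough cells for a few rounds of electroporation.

The natural first move is to electroporate plain Hsc70 and wait for the signal to drop. But these cells are short of the protein that imports it, and making more cargo won't repair the transport. I'd be filling the cytoplasm while HSF1 sits in the nucleus. Worse, firefly luciferase is a cytoplasmic HSP70 client. Since brightness reflects both production and survival of active enzyme, I could well get more light and wrongly tell the group that Hsc70 aggravates the defect.

So the essential reagent is Hsc70 with a classical nuclear localization signal, which enters through importin-α/β. I'll clone that first, and then work in this order.

1. I'll run a dose series of the nuclear construct, expecting progressively less light. Wild-type Hikeshi will show me separately what correction looks like.
2. I'll match those doses with plain and export-tagged Hsc70, and photograph the distribution of each. I suspect both will push the reading upward.
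3. I'll express cytoplasmic and nuclear luciferase constitutively in separate samples, each with or without extra chaperone. Retention will be the signal after two hours of cycloheximide at 25 μg/ml, divided by the signal without the drug.
4. For each dose, I'll report promoter-driven light divided by constitutive light from sister wells. Both must use one firefly variant, because another enzyme might respond differently to Hsc70.
5. I'll quantify HSPA1A, DNAJB1 and HSPH1 mRNA, first making sure that they are abundant enough to show a decrease and that silencing HSF1 lowers them.

I'll call it repression only when RNA and luminescence go down together. Extra light with improved retention and flat RNA would point to preserved enzyme, whereas extra RNA would make me consider real activation.

I should be frank with the group that the upward shift is known only from GFP fusions in a single knockout cell type, and its cause is unconfirmed. Residual Hikeshi could change the outcome in these fibroblasts, which step 2 will reveal.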